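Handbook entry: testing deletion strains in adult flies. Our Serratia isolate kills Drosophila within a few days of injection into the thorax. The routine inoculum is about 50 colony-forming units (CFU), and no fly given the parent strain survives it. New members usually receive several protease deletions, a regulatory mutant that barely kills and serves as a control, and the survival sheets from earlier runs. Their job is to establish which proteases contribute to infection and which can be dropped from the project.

1. Lower the parent's dose in roughly threefold steps until a few flies survive, and do this before dropping any gene. Even 50 CFU can saturate the assay, probably because a mildly impaired strain still overwhelms the fly. The regulatory control shows only that severe defects are detectable.

2. Inject every strain at the dose where the parent kills 90–95%, and at about three times that dose. Try 10 and 30 CFU first, with more than 50 flies per group in each experiment. A threefold change can decide whether a defect appears.

3. Check the chance of an empty injection. For a mean of m cells, it is exp(−m), and the coefficient of variation is 1/√m. At 10 CFU, the 32% scatter is acceptable because virtually every fly is infected. At 3 CFU, 5% receive nothing, which could account for your survivors.

4. Plate every inoculum. Near the threshold, a slightly underdosed strain can look attenuated.

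5. Score deaths for about four days, because smaller inocula kill later.

6. At each dose, run a log-rank test against the parent injected in the same session. Report time to death and final survival, since either can change.

7. Repeat with independent cultures and, if possible, complement the deletion. This ties the effect to the gene.

8. Read the two doses together. A defect at both suggests a larger contribution, and a defect at only the lower one suggests a smaller contribution. For matching curves from fully lethal runs, record only "no difference was detected at this dose."

The starting doses rest on limited evidence, so titrate again for each new bacterium or fly line. If many flies already survive the parent, further dilution is unlikely to help. Injection bypasses the gut, so claims about oral infection need a feeding assay.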